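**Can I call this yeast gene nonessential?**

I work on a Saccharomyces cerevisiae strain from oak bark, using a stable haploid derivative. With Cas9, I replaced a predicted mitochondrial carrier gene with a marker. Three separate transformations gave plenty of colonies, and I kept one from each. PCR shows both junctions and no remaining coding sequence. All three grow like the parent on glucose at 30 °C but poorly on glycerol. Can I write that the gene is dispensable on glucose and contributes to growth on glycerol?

**Best answer**

Yes, that is the right reading, and an ordinary add-back will secure the glycerol claim.

Agreement among independent knockouts can mislead when the parent is a heterozygous diploid. There, editing can make much of a chromosome homozygous, and a harmful deletion may leave only such cells alive. Every clone can then pass PCR while sharing a loss of heterozygosity that explains its survival or its phenotype. With that kind of parent, you would sequence it alongside the nulls and control edits, then compare allele fractions and read depth across the genome before making either claim.

Your parent is haploid. It has one version of each chromosome and no heterozygosity to lose, so that comparison has nothing to test. Carry on as usual:

1. Record the transformations and how readily they yielded correct clones. Keep both the junction and internal PCR results, with the parent as the positive control for the coding sequence.
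2. Measure growth of the parent and all three nulls side by side on glucose and glycerol, using replicate cultures.
3. Put the gene, under its own promoter, back into each null on a low-copy plasmid. Give the same nulls and the parent an empty vector.
4. Repeat the growth measurements. If the gene restores glycerol growth and the empty vector does not, attribute the defect to the deletion.

Haploids can still acquire suppressors or extra chromosomes. Scarce transformants, clones that disagree or fast-growing sectors would be reasons to look into those, but you describe none of them.

Report the gene as dispensable in this strain on glucose at 30 °C, and add its contribution to glycerol growth once you have the rescue.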